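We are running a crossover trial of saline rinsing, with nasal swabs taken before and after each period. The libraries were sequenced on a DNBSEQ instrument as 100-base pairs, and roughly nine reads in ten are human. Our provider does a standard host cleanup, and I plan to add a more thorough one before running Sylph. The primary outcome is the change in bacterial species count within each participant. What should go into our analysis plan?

Specify the host filter as part of the outcome definition, and commit to reporting the result under two filters. A second pass with very-sensitive-local, unpaired Bowtie2 can reduce nasal richness to about a third. Using participants as their own controls does not necessarily cancel this, because rinsing might affect the very same rare species that filtering removes.

First, store the provider's files securely and make two sets against T2T-CHM13. Use default end-to-end Bowtie2 for one, and `--very-sensitive-local` with mates supplied through `-U` for the other. Require both mates to survive.

Second, run Sylph with one database and one configuration. Tabulate 1 − (sensitive species count / default species count) for each swab. The concern applies to short reads from your instrument too, although the exact loss needs measuring. Similar ordinations cannot substitute for this, as abundant species dominate them.

Third, identify consistently depleted species with filter as a fixed effect and swab as a random effect.

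Finally, fit your crossover model to each set. Neither is known to give the true count, so call the rinsing effect robust only if both support it.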